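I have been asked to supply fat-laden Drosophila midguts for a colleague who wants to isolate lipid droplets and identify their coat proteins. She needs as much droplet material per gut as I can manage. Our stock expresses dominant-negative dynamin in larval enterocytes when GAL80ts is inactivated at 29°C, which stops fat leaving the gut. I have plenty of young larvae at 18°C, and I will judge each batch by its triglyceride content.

My instinct is to leave them warm for a day to increase the yield, but that could cost me most of the droplets. With dynamin blocked, loading begins within 3 hours, is heavy by 6 and is strongly reduced by 24. Export seems to fail first. Uptake may fail later while consumption continues, though that explanation is untested.

So I will aim for 6 hours. I will keep the larvae at 18°C until nearly the stage she needs, then transfer small batches to prewarmed food at intervals that match my dissection speed. Driver-only larvae will get the same treatment.

The window is known only from qualitative imaging of second instars. Before scaling up, I will stain with Nile red at 0, 3, 6, 9, 12 and 24 hours and take the earliest time that resembles lipophorin knockdown. I will measure triglyceride in spare guts, since pictures cannot give me the yield. If a batch looks lean, I will try earlier first. If she needs prolonged loading, lipophorin depletion is the better source.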